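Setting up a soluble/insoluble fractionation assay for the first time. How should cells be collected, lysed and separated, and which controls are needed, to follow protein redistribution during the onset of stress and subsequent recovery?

Collect unstressed cells, then samples at roughly 2, 10 and 30 minutes of stress and 15, 60 and 120 minutes of recovery. Harvest quickly at the treatment temperature and snap freeze, because washing allows recovery.

Lyse cold in 50 mM HEPES pH 7.4, 150 mM KCl, 2 mM EDTA and protease inhibitors, using 0.5% NP-40 for mammalian cells or bead milling for yeast. Clear at 500 g for 3 minutes and save a total. Spin at 20,000 g for 15 minutes, trying 100,000 g for small assemblies. Wash the pellet once and dissolve it in SDS buffer.

Blot equal cell equivalents, checking that supernatant plus pellet matches total. Include severe heat shock, a soluble marker (GAPDH or Pgk1) and a granule marker (G3BP1 or Pab1). Cycloheximide during recovery distinguishes resolubilisation from new synthesis. Image cells too, since mild stress associations may not survive lysis even when Pab1 pellets. If yeast show foci without pellet enrichment, try crosslinking stressed and unstressed cells before lysis (1% formaldehyde, 1 hour on ice, then 0.1 M glycine).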